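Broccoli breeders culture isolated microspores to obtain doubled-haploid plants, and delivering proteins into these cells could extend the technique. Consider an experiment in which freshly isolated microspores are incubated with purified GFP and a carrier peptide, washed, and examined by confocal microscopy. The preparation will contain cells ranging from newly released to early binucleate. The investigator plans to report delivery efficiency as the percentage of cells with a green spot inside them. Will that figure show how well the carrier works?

A spot is evidence of delivery only if comparable cells lack it without GFP. In broccoli's relative Arabidopsis, male meiocytes, tetrad spores and newly released microspores typically contain one bright, autofluorescent green dot. It disappears at the mid-uninucleate stage. Should broccoli share this feature, a young preparation could score highly with no delivery at all. Observations also differ from one laboratory to another, so the background must be established locally.

1. Sort buds by size and determine their stages, using a nuclear stain on a separate aliquot. Include tetrads through binucleate spores in this first survey.
2. Divide each preparation into untreated cells, cells given carrier alone, cells given GFP alone, and cells given both. Wash them all alike.
3. Image every group with identical settings, taking z-stacks to distinguish internal signal from protein on the wall.
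4. Examine the two groups without GFP first. Find a stage at which they have no dot, starting with late uninucleate cells. A single spot in nearly every cell should arouse particular suspicion.
5. At that stage, score internal fluorescence in replicate preparations, for example three of at least 100 cells each. Compare GFP plus carrier with GFP alone to measure the carrier's contribution.
6. Repeat the survey for each new cultivar or growing regime.

The same precaution governs chromosome counting in Arabidopsis, where WOX2-driven CENH3-GFP is workable in late uninucleate spores. There, a diploid reporter must also show five dots in most nuclei and more in none. Those counts run somewhat low. Centromeres may overlap, or the reporter may be incompletely loaded.

For the broccoli experiment, report efficiency only from a stage whose GFP-free controls are clear. If every stage has a dot, change the imaging settings and repeat the controls before scoring delivery.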